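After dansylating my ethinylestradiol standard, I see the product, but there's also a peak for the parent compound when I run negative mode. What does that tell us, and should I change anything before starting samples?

It most likely means that the reaction is incomplete, although the leftover amount may be trivial. You can't judge that by comparing areas between polarities.

1. Check retention time. Parent signal coeluting with the derivative is formed in the source and is harmless.
2. If it elutes where ethinylestradiol should, run a reagent blank to exclude carryover or contamination, then compare it with an equal amount of underivatized standard. A few percent remaining is fine if reproducible.
3. If more remains, use fresh dansyl chloride at 1 mg/mL in acetone with an equal volume of 0.1 M bicarbonate at pH 10.5, and heat at 60 °C for 10 minutes.

Before starting samples, confirm conversion in a spiked extract, since matrix consumes reagent, and add labeled internal standard before extraction.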